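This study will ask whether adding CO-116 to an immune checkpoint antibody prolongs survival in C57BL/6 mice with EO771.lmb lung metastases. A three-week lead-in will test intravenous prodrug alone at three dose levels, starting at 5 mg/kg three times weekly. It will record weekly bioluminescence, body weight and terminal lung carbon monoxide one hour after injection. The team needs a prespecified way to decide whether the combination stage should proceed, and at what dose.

Progression will depend on tumor response and tolerability. An increase in lung CO will not be required, because the prodrug can slow growth in this model without a measurable one-hour increase. Such a requirement could cancel a worthwhile combination or force a needlessly high dose. Response-based selection is adopted as a workable default, with no claim of proven superiority.

Each dose will be compared with its matched CO-depleted product in concurrent groups of about six mice. We will fit ln(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustering on mouse. A dose will qualify if weight stays within protocol limits, the 95% confidence interval for d lies wholly below zero, and the estimated slowing reaches a meaningful size fixed before unblinding. Histology will confirm the response.

Lung CO will be reported descriptively. Resolving 1 pmol/mg at a standard deviation of 1.5 would take about 16×1.5² = 36 mice per group.

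The lowest qualifying dose will enter the combination stage regardless of its lung CO result.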